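A microbiologist would naturally assume that if deleting a gene for the iron-capturing compound pyoverdine stops a bacterium suppressing its rivals, pyoverdine is the inhibitor. However, the deletion can also eliminate a separate antimicrobial activity, perhaps because production machinery is shared. Naming a mutant for one loss doesn't limit it to that loss.

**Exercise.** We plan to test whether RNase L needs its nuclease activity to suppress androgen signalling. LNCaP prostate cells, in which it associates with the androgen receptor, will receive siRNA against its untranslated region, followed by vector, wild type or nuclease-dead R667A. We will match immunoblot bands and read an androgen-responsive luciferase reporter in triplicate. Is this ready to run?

**Solution.** The design removes the function in only one way. Since parts of a molecule support one another, other abilities may go with it, and their effects will be counted as its own. R667A matches the gene deletion, cleavage matches pyoverdine, and the overlooked activity is possibly partner binding. Expect R667A to fail, inviting the unsupported claim that suppression requires cleavage.

The plan needs variants inactivated through other domains, because Y312A, an inactive mutant with a defective activator contact, suppresses signalling like wild type. Add it at matched levels, along with residues 1–335, which lack the nuclease but keep the interaction domain whole. Don't use the shorter E265X, which fails to suppress. Assay each variant for ribosomal RNA cleavage after transfecting the activator 2-5A. Treat rescue by a verified inactive variant as evidence against a catalytic requirement, and seek confirmation with the fragment in knockout cells.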